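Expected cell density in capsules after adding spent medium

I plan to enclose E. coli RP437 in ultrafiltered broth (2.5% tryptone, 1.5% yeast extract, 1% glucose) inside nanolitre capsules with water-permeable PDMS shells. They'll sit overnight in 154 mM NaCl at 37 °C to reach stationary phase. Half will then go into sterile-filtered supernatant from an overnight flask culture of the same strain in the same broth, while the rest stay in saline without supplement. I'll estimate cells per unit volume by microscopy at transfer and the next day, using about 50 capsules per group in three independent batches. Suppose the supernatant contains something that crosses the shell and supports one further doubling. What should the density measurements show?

Density is cell number divided by capsule volume, so one further doubling gives twice the density if the volume stays about the same.

Because PDMS passes water, it is worth asking whether the supernatant could simply shrink the capsules. After a night in 154 mM NaCl, their contents should be near osmotic balance with the saline, at about 290 mOsm. Mimicking a doubling would require losing half their volume, which needs a bath of roughly 600 mOsm. Your broth has no added salt. Its glucose contributes about 55 mOsm, and the tryptone and yeast extract roughly another 250, putting it close to saline. Fermentation converts glucose into more numerous small molecules, while growth removes some solutes, so the spent medium is probably somewhere around 300–400 mOsm. That could raise density by anything from almost nothing to roughly a third, well short of a doubling.

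The cells left in saline are already stationary and receive nothing new, so they have no reason to resume growth. Compare the next-day density with the density at transfer for each group, using the three batches as your replicates.

The groups should start at the same density. By the next day, capsules in supernatant should hold roughly twice as many cells per unit volume, perhaps slightly more, while the saline controls stay about where they began.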